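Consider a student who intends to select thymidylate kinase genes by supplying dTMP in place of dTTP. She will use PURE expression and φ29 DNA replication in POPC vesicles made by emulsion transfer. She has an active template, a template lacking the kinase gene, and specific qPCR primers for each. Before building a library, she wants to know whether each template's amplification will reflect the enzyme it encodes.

Incubate the inactive-template vesicles both alone and with producers before building the library.

Question 1. Why is separate encapsulation insufficient evidence?

Answer. In guanylate kinase selections using freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, kinase-free DNA replicates substantially alongside separately prepared producers. The producers still amplify more, so enrichment alone cannot exclude such cross-feeding.

Question 2. How should she run the comparison?

Answer. She should prepare the two populations separately and finish any freeze-thaw steps before mixing. With DNase outside the vesicles, she incubates the inactive population alone and in a 1:1 mixture with producers. For each sample, she divides final by starting inactive-template copies, measured by specific qPCR. Extra amplification in the mixture shows cross-feeding, whatever its route.

Question 3. Should she change her membrane?

Answer. In the guanylate kinase system, fresh membranes with 30 mol% cholesterol give a partial remedy, roughly doubling the producers' advantage in such mixtures. Neither that benefit nor the extent of sharing is established for her nucleotide and vesicles. If she finds cross-feeding, she should try fresh cholesterol-containing membranes and judge them by repeating the comparison.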